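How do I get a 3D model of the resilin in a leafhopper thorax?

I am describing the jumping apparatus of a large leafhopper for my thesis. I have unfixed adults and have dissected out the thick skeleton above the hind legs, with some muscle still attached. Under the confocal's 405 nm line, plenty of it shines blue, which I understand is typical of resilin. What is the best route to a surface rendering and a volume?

Stain the resilin with Acridine Orange and build your rendering from the dye channel. Ordinary chitinous cuticle shines blue at 405 nm as well, while resilin is best excited much further into the ultraviolet. In thick skeleton, a blue surface is likely to enclose both materials.

Start by removing the muscle with five hours in hyaluronidase and trypsin (0.5 mg/ml, 37°C), and sonicate shortly before finishing. Don't substitute proteinase K or collagenase, because they break down resilin. Try one piece first to make sure your species' resilin tolerates trypsin.

Next, take wide-field ultraviolet pictures through a DAPI set (352–402 nm excitation, 414–477 nm emission). Then give the pieces a night in 0.01 mg/ml Acridine Orange, made up in PBS with 1% Triton X-100. Skip Calcofluor White, as it emits where resilin does. Dehydrate with ethanol and mount in methyl salicylate, making sure on your first piece that the colour survives.

At the confocal, use 488 nm and a 520–580 nm window for resilin, then 405 nm and a 410–465 nm window for cuticle. Cuticle appears at 488 nm too, but the dye is far brighter and redder, so adjust the offset until an undyed control fades out. Use 2 µm steps at 10×/0.45 or 1 µm steps at 25×/0.8. If the lens works in air, stretch the z-axis by about 1.54, or you will lose around a third of the volume.

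Render the dye-positive voxels as resilin and the other blue voxels as cuticle. Multiply the counts by the corrected voxel size, and report how much the answer moves with the threshold.

You will need to validate this for leafhoppers. The dye is not specific to resilin, and the evidence for it is visual agreement with established markers in froghoppers and planthoppers. Compare your rendering with the ultraviolet pictures. For hidden layers, set a piece in 8% agarose, cut 300 µm sections at the vibratome's slowest advance, and view them in 50% glycerol with 50 mm Tris buffer (that is, 50 millimolar), pH 8.4.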